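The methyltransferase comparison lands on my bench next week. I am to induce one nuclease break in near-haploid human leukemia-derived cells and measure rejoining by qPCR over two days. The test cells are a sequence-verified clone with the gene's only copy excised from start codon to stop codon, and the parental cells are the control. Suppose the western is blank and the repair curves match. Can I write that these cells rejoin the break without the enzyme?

When does a blank western mislead me? After knockdown in human cancer cells, a protein can look well depleted overall yet still give substantial ChIP signal at an induced break. That makes unchanged repair hard to interpret.

My clone has no coding sequence for this enzyme, though. There is no residual pool to recruit and no subset of cells that escaped transfection, and its absence doesn't rest on an antibody. I'll run the comparison as planned and, with matching curves, report the enzyme as dispensable for rejoining in these cells within the assay's sensitivity.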